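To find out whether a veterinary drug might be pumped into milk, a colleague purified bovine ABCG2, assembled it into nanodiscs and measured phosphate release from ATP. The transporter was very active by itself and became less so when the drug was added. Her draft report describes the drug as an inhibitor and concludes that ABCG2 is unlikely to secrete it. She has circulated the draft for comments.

This conclusion could clear a drug that does reach milk. A transported compound lowers hydrolysis whenever its cycle is slower than the empty one, and nanodiscs can accelerate the empty cycle. Topotecan thus slows human ABCG2 in discs while stimulating it in liposomes. Whether the bovine protein does likewise needs checking. She should titrate the drug in both systems alongside solvent, a known stimulator and a known inhibitor, and compare absolute rates. Above all, she should measure ATP-dependent uptake of the drug itself into proteoliposomes before ruling out secretion.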